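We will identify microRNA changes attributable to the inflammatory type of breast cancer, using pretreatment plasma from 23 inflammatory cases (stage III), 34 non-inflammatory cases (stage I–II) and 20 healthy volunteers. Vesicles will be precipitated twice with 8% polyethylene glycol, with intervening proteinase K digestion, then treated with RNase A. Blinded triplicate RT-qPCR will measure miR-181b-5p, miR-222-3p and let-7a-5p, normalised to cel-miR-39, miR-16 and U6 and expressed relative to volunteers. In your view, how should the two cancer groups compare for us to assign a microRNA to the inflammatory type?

Let's draw the groups first. Every inflammatory case is stage III, and every non-inflammatory case is stage I or II, so type and stage change together. Greater tumour burden, nodal spread and the accompanying host response can all alter plasma microRNAs. To mislead us, stage need only produce a shift as large as the one we would credit to type, and a twofold change, about one PCR cycle, is entirely plausible. Volunteers cannot resolve this, and neither can statistical adjustment, because the stages do not overlap.

Now let's walk through the tube. Polyethylene glycol brings down lipoproteins and protein complexes along with vesicles. Proteinase K exposes protein-bound RNA and also trims vesicle surface proteins, and RNase A then removes exposed RNA, including any from damaged vesicles. This should enrich for protected RNA, but it keeps platelet and red-cell vesicles too. With matched handling, these effects should be largely shared between groups.

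That treatment also affects our normalisers. Much plasma miR-16 is protein-bound, so digestion removes part of it, and haemolysis raises it. U6 is unreliable in plasma, while cel-miR-39 must be added after denaturing lysis or the RNase will destroy it. A one-cycle reference shift would mimic a twofold change, so we should check the references' stability. Even perfect normalisation would leave the stage problem intact.

So no pattern between these two cancer groups lets us assign a microRNA to the inflammatory type, even one altered only in the inflammatory cases. We could report it only as differing between stage III inflammatory and stage I–II non-inflammatory disease. Since inflammatory cancer is at least stage III by definition, we need to add pretreatment stage III non-inflammatory cases, ideally matched for nodal and receptor status and processed alongside. A microRNA that differs directly between those two stage III groups can then be associated with the inflammatory type.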